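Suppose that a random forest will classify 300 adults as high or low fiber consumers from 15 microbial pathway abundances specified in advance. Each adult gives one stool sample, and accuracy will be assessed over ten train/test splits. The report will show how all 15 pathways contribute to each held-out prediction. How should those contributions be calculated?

Leakage between a person's repeat samples is a common concern, but here nobody contributes twice.

Scoring features across several splits resembles consensus selection, in which one poor ranking disqualifies a candidate. There, SHAP can leave fewer survivors than Gini averaged over 20 forests, although the evidence is mixed and users should compare both on their own splits. Repeated pruning can also hide informative features when classes separate easily.

Both losses require a cutoff, and this analysis has none. A pathway that falls from third to ninth still appears in the report.

Use SHAP in the ordinary way, since it apportions individual predictions among features. Calculate values for each split's held-out people and display all 15 contributions, describing them as explanations of the model's output.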